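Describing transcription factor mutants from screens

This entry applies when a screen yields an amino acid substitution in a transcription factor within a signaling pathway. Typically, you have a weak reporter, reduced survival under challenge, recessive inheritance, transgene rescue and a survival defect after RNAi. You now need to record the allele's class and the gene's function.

1. Leave both fields unassigned initially. An absent factor and one fixed in a repressing state can each produce all these observations.

2. Deplete the factor in the mutant. This is the key test, because reporter recovery shows that the product causes the defect. Include wild type and empty vectors, verify depletion, and score survival separately, since it recovers only toward null levels.

3. Obtain two independent nulls to define what absence looks like.

4. Compare wild type, m/+, null/+, m/m, m/null and null/null, where m is your allele. Harmful activity is indicated when m/m and m/null are both more severe than null/null.

5. Assay several endogenous targets in stimulated and unstimulated nulls and wild type. Resting measurements alone can miss a requirement for induction.

6. Remove the factor from an upstream pathway null. Restored basal expression reveals repression without signaling and, with lost induction, supports a switch. Confirm that adding the factor back reverses this.

7. Record loss of function if the allele never exceeds null severity and effective depletion does not revert it. The exception is supported by one gene, so its frequency is unknown.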